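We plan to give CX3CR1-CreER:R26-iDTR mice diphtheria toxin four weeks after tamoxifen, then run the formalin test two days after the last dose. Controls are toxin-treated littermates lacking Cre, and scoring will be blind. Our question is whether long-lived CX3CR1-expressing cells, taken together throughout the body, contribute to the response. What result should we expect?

Most people would ask about losing blood monocytes, but your four-week gap lets unrecombined ones replace them.

A subtler issue is that a single marker chooses the victims, and markers often reach beyond the cells they are known for. In early chick retina, the supposed ganglion cell marker neurofilament-M also labels other neuronal precursors, inflating the count. Your line likewise kills dorsal root ganglion macrophages along with microglia, despite the wait. A claim about microglia would therefore need testing on day 3, after macrophage numbers recover, with staining of cord, ganglia and skin.

That error requires crediting one population with another's effect, however, and both belong to the group you are asking about. Losing both is your intended manipulation.

Expect less licking in the second phase, probably with the first spared, although I can't predict the size. Keep your day-2 session, compare with the littermates, and report any reduction as the contribution of long-lived CX3CR1 cells collectively.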